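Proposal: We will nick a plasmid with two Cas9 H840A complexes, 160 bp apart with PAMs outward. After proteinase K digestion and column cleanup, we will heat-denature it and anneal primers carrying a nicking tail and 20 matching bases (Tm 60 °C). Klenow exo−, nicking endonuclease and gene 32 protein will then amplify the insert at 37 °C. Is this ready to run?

Review: Each primer must bind a copy that crosses a protein's binding site. A protein that stays put can cut such copies short. In the one-pot reaction Cas9 apparently does so, which is why the primer's 3′ overhang beyond the protospacer needs its own Tm above 50 °C there.

That requires Cas9 to be on the DNA when the polymerase arrives. Yours will have been digested and washed away, and heating gives the primers access. Copies can run through the opposite site and offer all 20 bases for pairing. The quoted Tm therefore describes the right duplex, and you can proceed with these primers.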